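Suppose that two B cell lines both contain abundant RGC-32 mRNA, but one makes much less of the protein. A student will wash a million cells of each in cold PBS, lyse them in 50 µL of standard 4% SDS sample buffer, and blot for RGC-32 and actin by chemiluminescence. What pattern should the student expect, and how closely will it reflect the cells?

Model answer: The measurement is made on an extract whose yield is unknown. Incomplete recovery merely dims a large signal, but can extinguish a small one, turning a difference of degree into an apparent difference of kind. The student should expect a band from the stronger line and possibly nothing from the weaker, inviting the false conclusion that it makes no RGC-32. Matching actin bands would establish only comparable loading.

In these cells, 4% SDS alone underreports RGC-32. Supplying 300 mM NaCl makes weak expression visible and intensifies strong expression, perhaps by loosening ionic interactions. The pattern should then become low versus high, though the gain can't be predicted.

The student should lyse duplicate pellets with and without 300 mM NaCl, sonicate and heat them equally, and compare them on one membrane. A reproducible improvement, with band identity checked by knockdown, calls for salt in every sample before any work on translation or turnover.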